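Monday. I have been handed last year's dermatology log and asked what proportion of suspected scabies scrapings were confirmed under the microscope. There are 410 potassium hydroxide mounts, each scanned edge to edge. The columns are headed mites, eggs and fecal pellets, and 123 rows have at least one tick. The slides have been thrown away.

The division gives 30%, but where would a reader have entered a lone leg? Scraping chops mites up and hatching breaks shells. A complete scan doesn't help if those pieces get dismissed as debris.

First I'll ask the readers what they did. If they reliably ticked pieces as mites or eggs, my figure stands. Otherwise, with nothing to reread, I'll write: "Mites, eggs or fecal pellets were recorded in 30%, a lower bound on microscopically confirmable scabies. The other 287 slides had none of those three recorded. Fragments were not recorded separately."

We could be missing up to a third of positives, but that estimate is thinly supported, so I won't scale our count up.

To learn our own shortfall, I'll add one column for mite fragments (mouthparts, legs, body pieces) and another for shell fragments (V-shaped splits, boat-shaped halves, slivers, scraps). Readers will train on reference images, scan at 100× and photograph slivers and scraps for a second opinion. Then I can divide positives by slides examined, with and without the new columns.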